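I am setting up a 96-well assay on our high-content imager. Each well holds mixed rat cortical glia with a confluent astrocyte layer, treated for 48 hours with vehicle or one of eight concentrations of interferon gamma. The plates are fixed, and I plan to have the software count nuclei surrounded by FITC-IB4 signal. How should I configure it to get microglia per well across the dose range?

Your vehicle wells will probably contain mostly ramified microglia, which IB4 can leave indistinguishable from astrocytes. Round, activated cells stain brightly, so rounding alone could produce a convincing dose response. A lower threshold would also admit astrocytes.

Stain every well for Iba1 or CD11b, and have the software count nuclei inside antibody-positive cell bodies. Keep IB4 for the round subset.

The evidence for missed cells is only qualitative, so check your double-stained vehicle wells. Score IB4 first, then reveal the antibody channel and see how many ramified cells you overlooked.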